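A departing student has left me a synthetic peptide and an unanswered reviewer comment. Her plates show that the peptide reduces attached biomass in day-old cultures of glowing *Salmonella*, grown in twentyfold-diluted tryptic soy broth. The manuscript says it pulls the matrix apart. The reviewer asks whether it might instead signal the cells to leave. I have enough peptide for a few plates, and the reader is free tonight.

Tonight goes to finding a dose: 0.5–10% sodium azide on established biofilms, with luminescence recorded at 15-minute intervals. Borrowing 0.02% from a storage buffer could falsely confirm her claim, since the cells could still respond. Sustained darkness probably takes around 6% (w/v) for 2 hours, though evidence is sparse and my curves will decide. Then I'll run peptide and vehicle on pretreated wells, keeping azide in half. Biomass should withstand azide alone. Dispersal confined to washed-out wells would favor the reviewer. I must weigh this poison in the hood and keep acid away.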